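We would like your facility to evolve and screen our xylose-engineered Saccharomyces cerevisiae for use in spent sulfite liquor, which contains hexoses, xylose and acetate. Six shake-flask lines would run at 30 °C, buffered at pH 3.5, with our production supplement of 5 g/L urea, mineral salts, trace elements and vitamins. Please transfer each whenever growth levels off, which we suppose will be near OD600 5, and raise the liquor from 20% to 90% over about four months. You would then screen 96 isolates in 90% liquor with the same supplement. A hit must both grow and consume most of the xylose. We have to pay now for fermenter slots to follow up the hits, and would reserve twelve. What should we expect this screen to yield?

The hopeful expectation is a dozen good isolates, but that requires the transfers to reward both traits you will score.

Nitrogen or vitamin shortage is unlikely to stop growth early, given your supplement, and buffering should limit pH drift. Four months is also a reasonable time for tolerance to improve.

Acetate is harder to dismiss. With a pKa of 4.76, its undissociated fraction at pH 3.5 is 1/(1 + 10^(3.5 − 4.76)), or about 95%. That form enters cells, which spend ATP expelling the protons. Hexose fermentation can often cover the cost, whereas the much slower xylose flux may leave nothing for growth.

The plateau could therefore mark hexose exhaustion, with the xylose largely untouched. Your OD600 of 5 is a supposition, and reaching it would not show which sugars were used. Transferring then would select for acid tolerance and fast hexose growth, with little reward for xylose use. A mutant that kept growing on xylose would gain, but prompt transfer would cut its advantage short. The lines could look steadily better for four months and still fail your second criterion. Nor are 96 isolates independent chances, since they come from six populations, each probably dominated by a few clones.

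I would expect many isolates with better growth, provided the lines reach 90% liquor, but few true hits and quite possibly none. I am moderately confident of this, as the xylose stall is an inferred risk that has not been measured in your strain and liquor.

Reserve two slots rather than twelve, accepting that even those may go unused. We should run the evolution with one change, which is to measure residual xylose at each plateau, starting with the first flasks, and transfer or raise the liquor only once most is consumed. If it stalls, we would alternate with passages containing xylose as the only sugar and a tolerable, rising acetate level, so that growth depends on the trait you need.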